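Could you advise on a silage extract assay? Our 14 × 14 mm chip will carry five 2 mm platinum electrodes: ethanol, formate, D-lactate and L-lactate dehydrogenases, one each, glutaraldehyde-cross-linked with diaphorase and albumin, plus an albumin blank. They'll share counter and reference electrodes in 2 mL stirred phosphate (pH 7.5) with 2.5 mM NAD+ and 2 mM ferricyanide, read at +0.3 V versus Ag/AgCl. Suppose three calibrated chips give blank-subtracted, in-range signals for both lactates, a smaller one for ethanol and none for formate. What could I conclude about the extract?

Each analyte has to survive extraction and dilution, reach its enzyme and generate NADH, which diaphorase uses to make the ferrocyanide you detect. Along the way, NADH or ferrocyanide can escape and reach a neighbouring electrode. To create a false signal, it would have to arrive at a concentration comparable to that inside an active enzyme layer, but stirring sweeps it into 2 mL. As a rough estimate, escape equivalent to 1 µA for five minutes adds only 1.5 µM ferrocyanide. The albumin electrode sees that too, along with directly oxidisable material such as phenolics, so subtraction removes most of it. The silent formate electrode, which also carries diaphorase, is further evidence against appreciable crosstalk.

The enzymes could also accept the wrong substrate. The lactate dehydrogenases are strongly stereoselective, so one isomer is very unlikely to explain both signals, and silage normally contains both. Alcohol dehydrogenase is less selective and can respond to propanol, which some silages contain. Ethanol usually predominates, so this is more likely to inflate the value modestly than to create the signal.

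Finally, some analyte may never register. Ethanol can evaporate during handling, and the dilution that brings abundant lactate into range can push a minor component below detection. Calibration shows that the formate electrode works, although only a formate spike into the diluted extract would confirm that it is equally sensitive there.

You can conclude that the extract contains both D- and L-lactate and some alcohol, most likely ethanol, while formate is below your detection limit at that dilution. This fits an ordinary lactic fermentation. Convert each signal using its own calibration and the dilution factor before ranking concentrations, because a smaller current need not mean less ethanol. Report formate as less than the dilution-corrected detection limit.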